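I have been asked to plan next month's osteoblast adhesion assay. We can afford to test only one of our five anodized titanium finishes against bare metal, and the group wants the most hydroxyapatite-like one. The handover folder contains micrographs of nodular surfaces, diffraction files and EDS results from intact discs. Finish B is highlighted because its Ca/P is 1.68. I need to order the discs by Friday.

My order depends on that ranking, and I cannot trust it yet. Face-on EDS of rough coatings can run up to about 0.5 above sectioned values, unevenly enough to change the favorite. B might be calcium-poor.

I will polish cross-sections of all five and take three line scans each. For every scan, I will divide mean Ca by mean P, in atomic percent, over the outermost 2 µm, leaving out pores, resin and inner oxide. This has only modest validation, so I will check diffraction before ordering whichever lies nearest 1.67.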